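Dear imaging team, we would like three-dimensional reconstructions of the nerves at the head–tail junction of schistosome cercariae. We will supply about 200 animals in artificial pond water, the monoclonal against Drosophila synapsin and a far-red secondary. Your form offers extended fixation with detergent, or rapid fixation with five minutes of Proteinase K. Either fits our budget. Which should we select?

Dear colleagues,

The rapid service improves access by breaking down part of the specimen. Treatments of that kind can also remove something that the next step requires, and so defeat their own purpose. Biochemists meet this when they precipitate and unfold proteins to help them into mitochondria. Those with strong targeting signals can enter less well, probably because accompanying helper proteins have been lost.

For you, the barrier is the tegument and the indispensable item is the synapsin epitope. Losing it could leave gaps in your reconstruction that resemble real nerve endings.

Please select extended fixation. Proteinase K impairs synapsin staining in cercariae, probably by attacking the epitope. Even five minutes at 2 µg/mL often abolishes neural tubulin labeling too, although flame cells remain bright, so faint nerves need not mean poor penetration.

We will mix your suspension with an equal volume of 8% formaldehyde in artificial pond water and fix for 2 hours. After rinsing, we will permeabilize for 20 minutes in 1% SDS in PBS, without protease, then block and apply each antibody overnight at 4 °C.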